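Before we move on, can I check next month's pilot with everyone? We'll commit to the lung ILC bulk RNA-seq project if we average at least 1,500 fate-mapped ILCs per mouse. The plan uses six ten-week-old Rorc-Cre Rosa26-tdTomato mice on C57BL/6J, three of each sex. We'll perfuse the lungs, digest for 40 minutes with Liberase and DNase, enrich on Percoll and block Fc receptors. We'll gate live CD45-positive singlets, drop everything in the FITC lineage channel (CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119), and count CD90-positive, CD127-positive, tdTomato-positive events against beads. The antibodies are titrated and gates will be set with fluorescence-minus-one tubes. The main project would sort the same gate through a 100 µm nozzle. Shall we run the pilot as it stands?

The digestion and Percoll steps will lose cells, but the main project will suffer the same losses, so the pilot measures the yield you care about. Sorting will lose some more, which matters only if you barely clear the threshold. Six mice of both sexes are reasonable for this decision, and beads deal with the counting.

What concerns me is what those 1,500 events would be. Rorc-Cre is active in double-positive thymocytes, so essentially every αβ T cell is tdTomato-positive, and many also carry CD90 and CD127. Most lung ILCs, meanwhile, are ILC2s, which are largely unlabelled. Your tomato gate therefore discards most of the ILCs while keeping any T cell that slips through the FITC channel. Assuming, for illustration, 300,000 recovered T cells per mouse, a leak of 0.5% would meet your entire threshold.

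Would three antibodies against CD3 and the TCRs prevent that? They help, but all recognise the same surface complex, so a cell that has downregulated it dims for all of them together. Titration doesn't exclude this, and fluorescence-minus-one tubes show where background ends without showing that every T cell stains above it. The gate may well be clean, but if it isn't, you could pass the pilot, sort the same contaminants and find out only when TCR transcripts appear in the sequencing.

I'm confident this deserves a check, although I can't predict the size of any leak. Run the pilot with one addition: take part of each stained sample, fix it with formaldehyde to retain tdTomato, permeabilise it and stain intracellular CD3ε in a separate channel, using the lineage-positive T cells as the positive reference. Discount each bead count by the fraction of your final gate that stains like T cells, and commit only if the corrected mean reaches 1,500 and that fraction is small enough for bulk sequencing.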